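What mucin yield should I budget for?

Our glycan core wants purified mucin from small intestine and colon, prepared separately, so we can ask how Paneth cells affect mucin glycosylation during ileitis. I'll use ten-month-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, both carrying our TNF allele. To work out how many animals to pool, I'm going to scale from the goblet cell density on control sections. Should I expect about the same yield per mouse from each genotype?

Expect much less goblet cell mucin from the mutant small intestine. These mice lose Paneth cells, but with age they lose the other small intestinal secretory lineages too, goblet cells included. Plan on that from around five months onward. Secretory specification in the colon stays intact, so control density is a reasonable starting estimate there.

Before booking the core, section both regions from mutants and littermates at ten months. Stain with Alcian blue/PAS and for lysozyme, add enteroendocrine and tuft markers, and estimate yield separately for each genotype and region. Goblet cells missing only from the mutant small intestine mean that the loss has broadened. Equally empty control sections point to inflammation, age or a bad stain.

Pooling more mice won't rescue the Paneth question, because whatever you recover would come from tissue lacking several lineages. If the stains confirm broad loss, use these animals to ask how small intestinal secretory cell loss affects colonic mucin. For your original question, choose an earlier endpoint and confirm there that the other lineages are intact.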